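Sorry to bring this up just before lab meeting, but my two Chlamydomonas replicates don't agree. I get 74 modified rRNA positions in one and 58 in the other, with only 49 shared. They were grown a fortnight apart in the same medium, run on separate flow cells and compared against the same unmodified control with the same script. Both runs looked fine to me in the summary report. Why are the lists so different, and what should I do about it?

Most likely, borderline sites are crossing your cutoff in one run and just missing it in the other, helped by a difference in depth. Since 49 of the 58 calls in the shorter list are also in the longer one, this looks mainly like unequal sensitivity.

The quickest test is to plot effect sizes from one replicate against the other for all 83 positions, colouring the 34 disputed ones. Then work through these in order.

1. If the disputed sites lie near the diagonal and the cutoff, the replicates essentially agree. Check depth at those positions, which the summary report won't show, then subsample both runs to equal coverage and call again. Require a minimum effect size as well as an adjusted p-value.
2. If they sit beside shared calls, you are counting one modification several times, because it disturbs the signal over about five bases. Merge neighbouring calls and recount the overlap.
3. If they cluster towards the 5' ends, one prep was probably more degraded. Compare read lengths and restrict both to well-covered regions. If they cluster in chloroplast rRNA, its share of the reads may differ, so match depth for each rRNA separately.
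4. If one run is noisier everywhere, check that the basecaller version and model match across both samples and the control, and basecall again if they don't.

A real biological difference is possible, particularly if harvest density or time in the light cycle differed, but I'd only pursue it for large changes at well-covered sites. If those remain, grow a third culture under matched conditions, and check any important site by an independent method such as RiboMeth-seq for ribose methylation. Bear in mind that artefacts in your shared control can appear in both lists, so compare with known sites too.

For lab meeting, show the scatter plot and say that 49 positions replicate, while 34 are provisional pending a comparison at matched depth.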